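Seeing small calcium signals in a mouse's visual cortex, you might decide that its neurons are impaired. Yet a newer, faster indicator can give much lower peaks in healthy animals. Brief flashes slip between frames, and quicker decay probably limits build-up. The expected amplitude belonged to the previous indicator.

Any expectation of brightness is tied to the conditions that produced it, including on our instruments.

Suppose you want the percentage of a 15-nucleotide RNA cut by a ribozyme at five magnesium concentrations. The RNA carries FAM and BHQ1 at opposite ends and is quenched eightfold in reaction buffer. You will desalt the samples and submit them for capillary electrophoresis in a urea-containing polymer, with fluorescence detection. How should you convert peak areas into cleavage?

The only conversion figure available describes molecules in different conditions from those at the detector, and using it would project the old behaviour onto the new measurement. Eightfold is your equivalent of the old indicator's norm. If quenching weakens in the capillary, multiplying the intact peak by eight will inflate the remaining substrate and make a healthy ribozyme look feeble.

There is a specific reason to suspect this. In denaturing slab gels, BHQ1 can lose most of its quenching, probably through chemical change, so intact probe can be more than half as bright as product. Capillaries may preserve more quenching, and standards will settle whether ours do.

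Submit intact probe and an enzyme-free complete digest separately to identify the peaks, plus an equimolar mixture, all prepared like your samples. The mixture's product-to-intact area ratio is your factor, f. Use it with each sample's product area P and substrate area S to calculate P/(P + f × S).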